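Dear student,

How could more exposure achieve less? A drug that stops cell compartments acidifying can spare virus yield when present all along, yet slash it when introduced during rapid replication. Possibly cells given longer find a way to compensate.

Likewise, a stressful mock interview can set people ruminating on their first visit and fail to on their second, perhaps because it is familiar, though they still report stress. In each case, a fresh challenge is a poor guide to an old one.

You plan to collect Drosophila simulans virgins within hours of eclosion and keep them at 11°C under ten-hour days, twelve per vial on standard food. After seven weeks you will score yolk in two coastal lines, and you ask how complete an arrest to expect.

By then your cold will be an old challenge, like that drug or interview, and the response may have subsided. Lines that arrest well could then be dismissed as barely capable of it.

For simulans this is only a suspicion. In melanogaster, however, about half the females carry yolk at one to two weeks, few near three, and half again at six to nine while still cold. Please find out whether each of your lines has such a window. Dissect four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9, counting females with any chamber at stage 8 or beyond, and judge depth of arrest at each line's minimum.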